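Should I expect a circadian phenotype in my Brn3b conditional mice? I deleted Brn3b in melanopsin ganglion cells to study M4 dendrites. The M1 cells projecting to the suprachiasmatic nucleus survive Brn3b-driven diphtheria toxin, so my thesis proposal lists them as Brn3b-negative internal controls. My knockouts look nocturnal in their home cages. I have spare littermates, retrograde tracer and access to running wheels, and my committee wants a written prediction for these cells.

Treat those M1 cells as potentially affected, and measure their Brn3b before calling them controls. They can contain some Brn3b mRNA despite surviving ablation. The likely explanation, though it is inferred, is that weak expression makes too little toxin to kill but enough Brn3b to matter.

1. Inject tracer into the suprachiasmatic nucleus of controls and run fluorescent in situ hybridization on the retinas. For each labeled cell, subtract background from mean intensity. Check specificity in knockout retina.

2. Order the subtypes by expression. Brn3b, soma size and arbor size all fall from M4 to M2 to M1. If your cells have signal, predict smaller somas and smaller, simpler arbors after deletion. M1 cells can drop below their normal size even though they already rank last. If a sensitive assay finds nothing, this prediction lapses.

3. Log retinal position and compare like regions. Look for larger changes ventrally, where these cells express more. Verify identity by stratification and markers before dismissing odd cells as mislabeled.

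4. Record wheel running for three weeks on a 12:12 cycle at 100 lux, and analyze the final eight days. Expect a lower chi-square periodogram peak, earlier and more variable onsets, and a higher ratio of light-phase counts to total counts. Period and total activity should stay similar. Your mice can look nocturnal and still entrain less robustly.

5. Count the cells in both genotypes, so that you can separate altered neurons from missing ones.

Expect partial changes, with recognizable subtypes and largely preserved stratification. Electrophysiology may not shift. The evidence rests on small samples, so get your effect size from a pilot. Also tell your committee that your deletion affects all melanopsin subtypes. Attributing a deficit to gene loss in these particular cells would require deletion restricted to that projection.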